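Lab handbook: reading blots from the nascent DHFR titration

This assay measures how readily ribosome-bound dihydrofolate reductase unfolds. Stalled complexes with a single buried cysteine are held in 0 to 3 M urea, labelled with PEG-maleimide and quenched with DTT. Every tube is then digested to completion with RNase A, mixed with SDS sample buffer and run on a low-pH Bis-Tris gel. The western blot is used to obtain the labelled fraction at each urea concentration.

1. Confirm that the RNase step was recorded. Intermediate urea can speed up a chain's migration while tRNA remains attached, but these samples lose their tRNA before loading, so no extra band mapping is needed.
2. Use fixed-height boxes for the labelled and unlabelled chains, because each should run level across the gel.
3. Calculate labelled/(labelled + unlabelled) from unsaturated signals, since intensity reports cysteine exposure.
4. Investigate any unexpected lower band as possible proteolysis, because a tRNA-dependent shift cannot explain it in a fully digested sample.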